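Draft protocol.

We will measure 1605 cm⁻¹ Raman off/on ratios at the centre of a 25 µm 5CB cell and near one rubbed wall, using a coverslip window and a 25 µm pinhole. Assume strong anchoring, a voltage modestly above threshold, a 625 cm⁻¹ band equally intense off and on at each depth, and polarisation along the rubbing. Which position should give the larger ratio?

Comments. Blurring between depths might worry a reader, but the thin window and small pinhole should separate these positions.

A stimulus that changes detection efficiency can imitate a response. Switching commonly does so by altering the refractive index and focus, creating false depth differences. That error would also appear in the polarisation-insensitive 625 cm⁻¹ band, however, and this band is unchanged. The optical factor is thus one, and raw ratios equal normalised ones. Expect the larger ratio at the centre, where the walls restrain tilting least.

1. Record field-off and field-on spectra at both positions.
2. Subtract baselines and divide the off intensity at 1605 cm⁻¹ by the on intensity.
3. Compare these raw ratios directly.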